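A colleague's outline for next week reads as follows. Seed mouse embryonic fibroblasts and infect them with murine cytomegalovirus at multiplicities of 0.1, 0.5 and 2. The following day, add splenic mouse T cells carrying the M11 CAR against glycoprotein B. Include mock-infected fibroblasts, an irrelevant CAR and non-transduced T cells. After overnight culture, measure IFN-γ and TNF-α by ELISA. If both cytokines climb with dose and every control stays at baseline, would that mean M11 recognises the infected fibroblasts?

That result would show a CAR-specific response to the infected culture, but it would not identify the fibroblasts as the trigger. Glycoprotein B also sits on virions, where it triggers M11. In vitro, these T cells secrete both cytokines in response to purified virus with no targets present, and more virus gives more cytokine.

Free virions therefore probably contribute to the proposed curve. Their share is unknown, and most of the rise could still come from more infected cells displaying more antigen. The three controls cannot decide the matter, since all would be negative either way.

I recommend three additions.

First, include wells without fibroblasts. Give 50,000 T cells medium or purified virions at a multiplicity of infection of 0.5–8 for 24 hours. Do this for M11, irrelevant-CAR and non-transduced cells, and use 1 μg/mL anti-CD3 and anti-CD28 to confirm that each can respond. If only M11 responds to virions, cell-free antigen is enough to activate your cells.

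Second, find out whether your fibroblasts release enough to matter. Collect cell-free supernatant from infected and mock-infected wells over the same interval as the coculture, and put fresh T cells in it. An inactive supernatant would not rule out stimulation by virions concentrated beside infected cells.

Third, and most important for the conclusion you want, gather separate evidence about the cells. Stain infected fibroblasts for surface glycoprotein B, test virus-free targets expressing it, and measure specific lysis of infected fibroblasts, for instance as release of virus-encoded luciferase after six hours. All three readouts support cell recognition by M11, but only lysis tests the CAR against infected cells. Luciferase release can miss an active CAR, so do not treat a negative as disproof.

Run the expanded plan, label the ELISA figure as a response to infected cells, free virus or both, and claim fibroblast recognition if staining and specific lysis together support it.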